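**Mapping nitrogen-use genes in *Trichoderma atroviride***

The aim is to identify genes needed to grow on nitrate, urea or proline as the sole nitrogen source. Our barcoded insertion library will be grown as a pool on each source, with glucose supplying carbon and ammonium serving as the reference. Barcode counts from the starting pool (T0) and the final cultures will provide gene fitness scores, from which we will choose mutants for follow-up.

1. **Pilot agar alongside liquid before scaling up.** Run nitrate and ammonium in triplicate in each format. Although flasks look well mixed, their mycelium gives scores against T0 that hardly agree between replicates (R around 0.1). New conidia from agar give about 0.6. This holds on glucose, xylose and fructose, but needs checking as the nitrogen source changes.

2. **Start everything from one conidial pool.** Grow a portion for 48 hours in potato dextrose broth supplemented with amino acids, nucleic acids and vitamins, and harvest the mycelium as T0. Prepare T0 identically for both formats so that it cannot skew the comparison.

3. **Grow and harvest the cultures.** Collect liquid mycelium at 48 hours. Keep plates at 28 °C for 84 hours, then collect new conidia and sequence barcodes from all samples. Confirm that each nitrogen source permits sporulation, since the plate readout depends on it.

4. **Judge the formats on nitrate-versus-ammonium scores.** Examine replicate correlation, scatter and depletion of known nitrate-assimilation mutants. The reason for agar's advantage is unsettled. Its protocol might simply spread scores more widely without reducing error, so its lead could shrink here.

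5. **Call hits against both references.** Require log2 fitness below −1.5 and t below −3 against T0 and ammonium to filter out generally impaired mutants. How thoroughly this excludes sporulation defects is unknown.

6. **Check that expected pathway genes remain.** If they have too few reads to score, lower the minimum from 20 counts per gene to 10, at a small cost in replicate correlation.

7. **Choose the format.** If both perform poorly, try larger starting populations, deeper sequencing and more than three biological replicates, then repeat the pilot, since these fixes are unproven here. If both perform comparably well, use whichever suits the question. If plates stay clearly ahead, accept the extra 36 hours and screen spore to spore.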